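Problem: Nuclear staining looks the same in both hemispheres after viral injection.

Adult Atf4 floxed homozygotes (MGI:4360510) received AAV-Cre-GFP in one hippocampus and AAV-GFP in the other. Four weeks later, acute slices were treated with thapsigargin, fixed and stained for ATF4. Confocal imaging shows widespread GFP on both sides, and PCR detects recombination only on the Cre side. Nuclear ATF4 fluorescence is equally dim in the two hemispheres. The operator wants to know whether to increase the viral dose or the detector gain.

Likely cause: The control hemisphere may also lack ATF4. In this allele, the loxP cassette is reported to disrupt the exon 1 splice donor, producing a null before any Cre arrives. A within-animal control shares every inherited defect, and recombination PCR says nothing about expression. Support comes from a single colony and does not include hippocampal protein, so verify your stock.

Action: Leave the dose and gain alone.

1. Sequence the insertion junctions and inspect the splice sites against the reference gene.
2. Treat slices from uninjected homozygotes and wild-type littermates with thapsigargin. Confirm stress by Xbp1 splicing.
3. Image with identical settings, subtract background, and average nuclear intensity per animal. Divide the homozygote mean by the wild-type mean, and weigh any deficit against wild-type variation. Confirm by immunoblot.

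Interpretation: Dim wild types point to an assay fault. A ratio near zero indicates a null, so switch to local knockdown or a validated allele. Partial expression requires wild-type controls in every experiment. Keep the two-hemisphere design if the ratio is near one, the mice are normal and Cre abolishes staining.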